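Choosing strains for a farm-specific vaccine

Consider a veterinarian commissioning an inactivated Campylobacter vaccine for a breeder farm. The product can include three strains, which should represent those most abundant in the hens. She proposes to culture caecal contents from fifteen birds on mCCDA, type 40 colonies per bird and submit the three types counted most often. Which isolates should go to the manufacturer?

The ranking should come from deep sequencing of the porA short variable region directly from caecal contents. In hens carrying several types, dozens of picks often miss abundant ones growing on the same plate. Even a type found in every pick can account for just a fifth of direct reads, so colony counts could leave major strains out of the vaccine.

She should also plate each sample, save isolates and sequence a sweep of all the growth to locate culturable types still needing isolation. She should then submit isolates matching the three leading types in the direct reads.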